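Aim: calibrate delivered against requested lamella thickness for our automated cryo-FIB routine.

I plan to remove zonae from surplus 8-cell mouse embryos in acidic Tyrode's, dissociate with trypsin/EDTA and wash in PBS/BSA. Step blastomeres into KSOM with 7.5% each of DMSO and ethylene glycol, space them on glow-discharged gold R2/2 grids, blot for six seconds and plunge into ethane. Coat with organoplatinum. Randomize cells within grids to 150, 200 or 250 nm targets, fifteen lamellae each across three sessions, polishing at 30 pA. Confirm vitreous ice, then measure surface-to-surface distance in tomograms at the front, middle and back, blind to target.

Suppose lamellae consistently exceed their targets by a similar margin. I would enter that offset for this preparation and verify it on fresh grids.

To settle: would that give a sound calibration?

A blastomere has an eventful journey to this grid, so I first ask whether any of it could alter the thickness measured. It meets acid, loses its neighbours in trypsin/EDTA, then shrinks and partly reswells as the cryoprotectants enter. Its polarity and cytoskeleton may well be disturbed by the time it is blotted. That would matter for a study of native architecture, but here the cell serves as material to be milled, and the offset is claimed only for this preparation.

Freezing could matter more. Each cell is roughly 35 to 40 micrometres across, which is thick for plunging, and its centre will cool relatively slowly. Crystalline ice could mill differently from vitreous cytoplasm. However, dissociation and 15% total cryoprotectant improve the odds, and vitreous ice is confirmed before measurement. I would therefore expect poor freezing to reduce yield rather than bias the calibration.

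Once frozen, the material faces beam tails, charging and possible curtaining, which can leave a wedge or an uneven slab. Organoplatinum and gentle polishing limit unevenness, while measurements at the front, middle and back reveal taper. Beam damage reduces the depth of well-preserved material, but your quantity is the physical distance between surfaces. The lamella may also gather ice while awaiting transfer. Such a layer is usually distinguishable from cytoplasm in tomograms, and any consistent remainder is part of what this workflow delivers.

Finally, I consider whether a constant offset is the right description. Three targets can distinguish it from a substantial proportional error, randomizing within grids separates target from grid quality, and three sessions sample daily variation. Fresh grids then test the correction directly.

I am fairly confident this would give a sound calibration for this preparation and milling routine between 150 and 250 nm. The risk of a misleading offset looks low, and I would go ahead as planned.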